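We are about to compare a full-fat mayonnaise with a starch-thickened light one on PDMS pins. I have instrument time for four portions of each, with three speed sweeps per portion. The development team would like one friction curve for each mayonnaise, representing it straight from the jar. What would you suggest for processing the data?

The usual routine drops sweep one and averages the rest, which leaves only mayonnaise that has already been sheared. In model cheese spreads on PDMS, one sweep lowers and narrows the boundary peak. Mayonnaise need not follow suit, and reportedly develops a dip only in later sweeps. Start by averaging each sweep number across your four fresh portions, and check whether the means differ beyond replicate scatter. If a high first peak does not recur with new mayonnaise on the same cleaned pins, condition them and retest. Give the team the mean first sweeps, with any differing later curves supplied separately.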